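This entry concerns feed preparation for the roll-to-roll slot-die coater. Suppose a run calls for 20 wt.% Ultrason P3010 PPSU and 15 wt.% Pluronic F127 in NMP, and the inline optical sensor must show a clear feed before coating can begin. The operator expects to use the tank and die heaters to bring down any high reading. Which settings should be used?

Leave both heaters off. This feed demixes on heating and stays cloudy from room temperature to about 200 °C, so no heater setting will satisfy the sensor.

Complete hot dissolution and degassing away from the coater. Cool the feed, seal it and chill it to about −16 °C, trying overnight first. Let it come back to 20–25 °C closed and unheated, which clears it. Try a longer chill for lingering haze.

Because the clarity may be temporary, load the tank and coat promptly at room temperature, without warming the die to ease flow.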